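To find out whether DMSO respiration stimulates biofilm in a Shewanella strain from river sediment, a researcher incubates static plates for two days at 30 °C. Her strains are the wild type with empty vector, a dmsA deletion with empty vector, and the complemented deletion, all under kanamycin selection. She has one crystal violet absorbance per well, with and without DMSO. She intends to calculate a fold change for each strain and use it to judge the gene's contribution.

Taking a ratio near one to mean "no response" could dismiss a gene that really drives attachment. The reason follows from what the solvent collects.

Let B be the untreated stain on the oxygen-poor bottom and R the stain in the air–liquid ring. If DMSO multiplies only B by k, the measured ratio is

(kB + R)/(B + R) = 1 + f(k − 1), where f = B/(B + R).

Suppose k is 3. With equal ring and bottom, the total doubles. If a vector enlarges the ring until f is 0.1, the same response reads as 1.2-fold, which is easily confused with an unresponsive mutant. Totals cannot separate f from k, so she must observe B itself. Because vector effects are not established for every strain, she also needs a baseline without one.

1. She should grow plasmid-free wild type and deletion beside her existing strains, with and without DMSO, as 200 µL cultures in flat-bottom strips.
2. Dissolving erases location, so she should first photograph the stained, dried wells from beneath and from the side, scoring each region.
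3. If rings are dominant or uneven across strains, she should pipette 50 µL of 30% acetic acid onto the bottom alone. After 15 minutes covered and unshaken, all of it goes into 50 µL of solvent in a fresh plate.
4. She should then dissolve the ring in 250 µL for 15 minutes and transfer 100 µL.
5. Readings at 590 nm with matching blanks give B = (absorbance − blank) × 2 × 50 and R = (absorbance − blank) × 250.
6. With B designated beforehand as primary, she should compare strains' responses in B, R and B + R.

This sequential extraction is untested. A pilot must show a cleared bottom, an intact ring, and sums matching parallel whole wells, or she should measure B by imaging instead. Dimethyl sulfide production can confirm complementation independently.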